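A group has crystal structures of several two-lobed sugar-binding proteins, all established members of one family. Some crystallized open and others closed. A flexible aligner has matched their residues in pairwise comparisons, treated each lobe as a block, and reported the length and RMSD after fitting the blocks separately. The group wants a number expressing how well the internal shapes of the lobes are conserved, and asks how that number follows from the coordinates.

Separate fitting causes trouble when RMSD must distinguish homologs from unrelated proteins, because it lets decoys fit well too. Here, every protein is a known relative and the question concerns local shape. There are no decoys to reject, so the reported bent RMSD is appropriate. It can be derived as follows.

1. Model the coordinates. For matched Cα positions xᵢ and yᵢ in lobe k, write xᵢ = Rₖyᵢ + tₖ + eᵢ. The rotation Rₖ and translation tₖ account for the coordinate frame and the degree of opening. The residual eᵢ contains the internal shape difference, along with coordinate error.

2. Remove the translation. The sum of squared residuals is smallest when the lobe centroids coincide. Subtract each lobe's own matched-atom centroid in each structure, giving column vectors aᵢ and bᵢ.

3. Remove the rotation. Minimizing Σ‖aᵢ − Rₖbᵢ‖² is equivalent to maximizing the trace of RₖHₖ, where Hₖ = Σ bᵢaᵢᵀ over that lobe. With the singular value decomposition Hₖ = USVᵀ, the solution is Rₖ = V diag(1, 1, det(VUᵀ)) Uᵀ. The determinant term prevents a reflection.

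4. Measure what remains. For a lobe with nₖ matches, rₖ² = Σ‖aᵢ − Rₖbᵢ‖²/nₖ.

5. Pool the lobes. With N = n₁ + n₂, the combined value is RMSD = √((n₁r₁² + n₂r₂²)/N).

This is the quantity the aligner already supplies. Swinging a lobe as a solid body changes its fitted rotation and translation but leaves its residuals untouched, which is just the behavior the group needs. Forcing both lobes into one superposition would mix hinge opening into the answer and could make nearly identical lobes seem poorly conserved.

The group should therefore report the aligner's RMSD with the matched length and lobe boundaries, and use the bent overlays to locate local differences.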